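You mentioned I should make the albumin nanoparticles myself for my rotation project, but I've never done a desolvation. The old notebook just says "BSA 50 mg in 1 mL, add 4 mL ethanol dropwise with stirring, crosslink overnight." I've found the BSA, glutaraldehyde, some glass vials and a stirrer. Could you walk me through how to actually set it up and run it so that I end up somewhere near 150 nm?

The two things that notebook leaves out are pH and addition rate, and they largely set the size. Dissolve 50 mg of BSA in 1 mL of pure water without frothing, bring it to pH 8.5–9 with 0.1 M NaOH, and filter at 0.22 µm. Avoid PBS, which encourages aggregation, and Tris, which consumes glutaraldehyde.

Stir at about 600 rpm in a 10–20 mL vial at room temperature. Clamp a syringe with its tip about 3 cm above the final liquid level and add 4 mL of absolute ethanol at 1 mL/min, by pump or against a timer. Keep that setup identical between runs, since drop height as well as stirrer speed can change how quickly the ethanol mixes in. It should turn opalescent, then milky, without flakes.

In the fume hood, wearing gloves and eye protection, add 30 µL of 8% glutaraldehyde (or 10 µL of 25%), cap and stir overnight. Spin at about 16,000 g for 20 minutes and resuspend in water with brief bath sonication, three times in all, collecting the supernatants as chemical waste. Dilute a sample for DLS, aiming for a PDI below 0.2, and refrigerate the rest.

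Expect to tune it once, so run pH 8, 8.5 and 9 side by side. Higher pH generally gives smaller particles. If all are too large, halve the BSA concentration. If they stay nearly clear, repeat in 10 mM NaCl.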